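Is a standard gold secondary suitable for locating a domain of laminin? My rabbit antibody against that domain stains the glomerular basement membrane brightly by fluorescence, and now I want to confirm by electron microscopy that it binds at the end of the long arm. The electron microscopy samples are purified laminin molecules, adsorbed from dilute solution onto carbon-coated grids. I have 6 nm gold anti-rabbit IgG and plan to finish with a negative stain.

Yes, the ordinary two layers suit this sample. The time to worry is when a target sits inside intact, cross-linked matrix. There a gold secondary can give very few particles despite good fluorescence, probably through poor penetration, and you would plan on an unconjugated bridging antibody followed by gold against the bridge. Your laminin lies as separate molecules on a film, with no matrix around it to keep the gold out.

Block the grids with BSA, float them on diluted primary, wash, and float them on your gold anti-rabbit. Wash again, rinse in water, and stain. Try a few primary dilutions, and include a grid without primary to see how much gold sticks to the carbon. Score only well-separated molecules whose arms you can trace, noting which arm carries the particle and how far along it sits.

Keeping the linkage short helps you here. A third antibody could move the particle up to another 10–15 nm from the epitope and would pile more protein over the shape you need to recognize.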